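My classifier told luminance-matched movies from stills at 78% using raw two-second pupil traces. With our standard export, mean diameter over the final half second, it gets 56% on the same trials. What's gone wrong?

Most likely nothing is broken, and the export is discarding the information your classifier used. Even at matched luminance, responses to movies and stills can separate within about half a second, and the gap may narrow later. A mean over the final half second misses how fast the pupil got there. If it also lacks baseline correction, differences between people and slow drift will swamp what remains.

The quickest check is to plot the two average traces and their difference, then rerun the classifier on successive 250 ms bins with the same folds. I'd consider three explanations, in this order:

- The signal is early or lies in the shape. The curves will separate early and then converge, or the bins together will beat any one alone. Use all eight bins as features, or the whole-trial mean and early slope if you want something easier to interpret. For the slope, fit a line over roughly 400 to 650 ms, checking that timing in your training data since it may vary with the display.
- Baseline variation is hiding a late difference. Subtract the mean of the 200 ms before onset from the exported value. If accuracy recovers, that is all the export needs.
- The 78% is partly inflated. Raw traces contain blinks, gaze-related size errors and drift, all of which can give away the condition, especially in a blocked design. Interpolate blinks and hold out whole participants or runs, keeping repeats of a clip out of both sides of the split at once. Above-chance accuracy in the first 150 ms, before the pupil can respond, points to leakage or carryover. Try classifying from gaze and missing samples alone, too.

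If the cleaned, binned traces get close to 78% on held-out data, use those and skip the standard export for this study. If they fall short but the cleaned full traces hold up, finer timing matters, so keep the trace at about 20 Hz. Should you need one number per trial, take the baseline-corrected mean over the full two seconds. An early difference could also reflect contrast or other image features, so use stills taken from the same movies before attributing it to motion.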